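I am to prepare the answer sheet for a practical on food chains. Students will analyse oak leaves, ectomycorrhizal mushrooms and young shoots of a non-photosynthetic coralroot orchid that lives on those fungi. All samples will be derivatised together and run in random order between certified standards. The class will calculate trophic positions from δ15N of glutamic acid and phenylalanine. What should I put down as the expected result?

Most people would fret about instrument drift creating differences between species, but random order and bracketing standards take care of that. What catches my eye is that a single internal zero point has to survive passage through very different organisms. If one of them shifts it, the calculation reports that shift as a change in the signal. I remember this from calcium imaging, where unequal fading of a dye's two signals moves their ratio although calcium stays constant.

My zero point is phenylalanine, and glutamic acid is supposed to climb away from it at each meal. That should give about 1 for oak and 2–3 for the mushrooms. I would have written 3 or more for the orchid, but such plants actually average 0.5–0.9. The students would decide either that it feeds like an oak or that they had botched the analysis.

The sheet must explain that the orchid's phenylalanine is no faithful record of its food. In the few mycoheterotrophs compared with fungal material it is 11–20‰ higher, probably because deamination for phenylpropanoid synthesis leaves the remainder enriched, whereas glutamic acid shifts only −1 to +3‰.

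I will list an expected position near or below 1, add several autotrophs from replicate 2 × 2 m orchid plots, and have students graph each amino acid on its own. They should find both enriched over the autotrophs, and phenylalanine further above the mushrooms than glutamic acid.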